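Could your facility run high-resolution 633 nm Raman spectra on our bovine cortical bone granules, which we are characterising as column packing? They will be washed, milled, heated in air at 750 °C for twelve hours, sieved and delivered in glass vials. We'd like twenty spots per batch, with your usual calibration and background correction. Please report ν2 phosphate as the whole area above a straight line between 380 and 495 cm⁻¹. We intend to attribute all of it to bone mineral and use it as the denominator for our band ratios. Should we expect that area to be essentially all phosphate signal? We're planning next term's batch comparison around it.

What else could put area in this window? I start with collagen and char. Twelve hours in air at 750 °C is ample to burn both out of milled granules, so their bands and most of their fluorescence should go. What remains is well-crystallised hydroxyapatite. Its ν2 components lie near 430 and 450 cm⁻¹, comfortably inside your limits. The ν4 group sits around 580 to 615 cm⁻¹, too far away to matter.

Could heating create an overlapping phase? A little tricalcium phosphate may form, but that is still phosphate from bone mineral. Calcite has no band here, and calcium hydroxide sits near 357 cm⁻¹. Glass does scatter broadly in this region, but the granules can be measured out of their vials.

What about narrow luminescence, which a straight baseline would leave behind? Your window corresponds to about 648 to 653 nm. Samarium and europium can emit there, and firing removes quenchers. But can this laser excite them? Their emitting levels lie roughly 1,500 to 2,000 cm⁻¹ above the photon energy. At room temperature, only about one ion in a thousand or fewer can bridge that gap. Modern cattle bone also holds these elements at well below a part per million, unlike many fossils. Phosphate makes up over half the fired mass. Even allowing for the weakness of Raman scattering, I expect phosphate to win.

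Could the instrument contribute? A helium neon laser has a neon line near 650.7 nm, or about 434 cm⁻¹. A white powder would scatter it well. However, the standard laser line filter suppresses it by orders of magnitude, so I judge that risk small.

So yes, I am fairly confident the area will be essentially all phosphate. I would go ahead with the measurements as specified and use it as your denominator.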